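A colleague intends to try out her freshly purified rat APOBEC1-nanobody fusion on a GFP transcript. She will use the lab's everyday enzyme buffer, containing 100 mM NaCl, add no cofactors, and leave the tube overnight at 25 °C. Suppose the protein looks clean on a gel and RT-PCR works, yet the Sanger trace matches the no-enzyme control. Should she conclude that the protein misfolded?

That trace would not establish misfolding. Working rat APOBEC1 fusions, purified without cofactors, can give no Sanger-detectable editing at either 75 mM NaCl or 25 °C. She should repeat overnight at 37 °C in about 20 mM NaCl, counting salt from the protein stock. Because labs get different results, she should also run 75 and 150 mM at 37 °C, and 20 mM at 25 °C. Nor would a flat trace prove that cold and salt stop the enzyme completely. She should troubleshoot the protein, RNA and primers only if the warm, low-salt reaction also fails.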